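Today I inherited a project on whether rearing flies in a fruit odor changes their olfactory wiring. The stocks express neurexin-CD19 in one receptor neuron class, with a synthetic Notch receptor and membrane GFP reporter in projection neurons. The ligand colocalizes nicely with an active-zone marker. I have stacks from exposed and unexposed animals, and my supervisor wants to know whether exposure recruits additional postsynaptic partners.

Most people would first count green cells and compare the groups. I cannot interpret that difference yet. Neurexin fusions can label non-partners despite good active-zone staining, probably through ligand on axon shafts, so a change in incidental contact could pass for rewiring.

My first count will be of labeled uniglomerular neurons with dendrites outside the donor glomerulus in unexposed flies, leaving multiglomerular cells in a separate tally. If it exceeds the count in driverless controls, I reject the ligand.

I will put synaptobrevin and syndecan fusions through the same test, using a neuroligin-tailed receptor, since they are the likeliest to stay glomerulus-specific. Results vary among labs, so they must pass in my flies. I will also compare labeling with known cell numbers and stain for receptor wherever cells are missing.

Then I can repeat the rearing experiment at a fixed, tested ligand dose and report the fraction of lobes showing each partner. Apparent recruits will need electron microscopy or paired recordings before I call them new connections.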